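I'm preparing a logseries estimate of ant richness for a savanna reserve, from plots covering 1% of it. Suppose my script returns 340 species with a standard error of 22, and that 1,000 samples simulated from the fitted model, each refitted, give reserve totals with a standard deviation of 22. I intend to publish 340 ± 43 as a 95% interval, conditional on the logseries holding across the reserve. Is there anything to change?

Your interval can stand. Trouble arises when an extrapolated total takes its standard error from Fisher's variance for a species count. With 1% of a rich region sampled, the real error is then about three to five times the quoted one.

Your simulation would have exposed that, because the refitted totals would have scattered far more widely than your standard error predicts. Instead, both figures are 22. You also state the model assumption on which the interval depends. Since 1.96 × 22 is about 43, publish 340 ± 43 with the wording you propose.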